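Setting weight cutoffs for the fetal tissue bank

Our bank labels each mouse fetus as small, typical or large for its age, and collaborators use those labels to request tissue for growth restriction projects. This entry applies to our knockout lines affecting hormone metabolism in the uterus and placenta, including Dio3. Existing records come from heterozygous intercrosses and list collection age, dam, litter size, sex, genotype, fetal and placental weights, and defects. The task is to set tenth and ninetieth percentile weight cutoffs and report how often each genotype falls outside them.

1. Breed the reference population from wild-type × wild-type matings, concurrently with intercrosses at every banked age. This step matters most. Intercross wild types share a mutant mother and mutant neighbors, and if the whole litter is light, cutoffs based on them will label small fetuses as typical.

2. Take breeders from the same colony, matched for age and parity, to limit background differences. Plan litter numbers from between-litter variance in existing records, because dams are the replicates. Treat percentiles from few litters as provisional.

3. Catalog four groups: intercross nulls, intercross heterozygotes, intercross wild types and reference wild types. Merging the last two would shift the cutoffs. For imprinted genes, mark heterozygotes as having mixed parental origins.

4. Model weight at each age using cross, genotype, sex, litter size and a random litter term. Ages stay separate because a group that is light early can be heavy later.

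5. Calculate null minus intercross wild type, intercross wild type minus reference, and their sum. These tell users how much of the total departure follows fetal genotype and how much follows the cross.

6. Have a blinded observer score defects in every group, then plot them against weight. Check near-term specimens before calling an open palate or septum a malformation, since small fetuses may simply be delayed.

7. Inspect the difference between the wild-type groups. If its confidence interval is narrow and near zero, littermates are an adequate baseline for that outcome. Otherwise, review mating times and litter sizes, take the percentiles from the reference group, and report frequencies against both baselines. Repeat this for each line, because the evidence is limited to Dio3 on C57BL/6J.

8. Record any shared shift as an effect of the cross, without attributing it to hormone exposure. These matings cannot distinguish maternal, paternal and littermate influences. Locating the source requires reciprocal heterozygote × wild-type crosses or embryo transfer.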